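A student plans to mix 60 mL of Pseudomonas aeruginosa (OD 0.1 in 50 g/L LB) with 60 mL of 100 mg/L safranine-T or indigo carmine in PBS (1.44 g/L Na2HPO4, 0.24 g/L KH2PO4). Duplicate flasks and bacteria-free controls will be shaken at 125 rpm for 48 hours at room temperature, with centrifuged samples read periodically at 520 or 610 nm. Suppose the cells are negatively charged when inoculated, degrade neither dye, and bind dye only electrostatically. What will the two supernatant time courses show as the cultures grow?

Let's start with the charges. Safranine-T is a cation, so negative cells attract it, while indigo carmine carries two sulfonates and is repelled. After mixing we have 50 mg/L dye and very little biomass, but growth to roughly 1 g/L dry weight will add many binding sites. The salt in LB weakens the attraction, so we should expect only partial uptake.

Could the charge change as the cells grow? We have only about 6 mM phosphate after mixing, so the pH can certainly drift. To attract indigo carmine, though, the cells would need to become positive, which takes a pH of roughly 3 or below. LB has little sugar, and Pseudomonas consumes its amino acids and releases ammonia, so we are probably heading towards pH 8 to 8.5. The cells stay negative and safranine stays positive.

We should also consider pyocyanin, which absorbs at 610 nm and would be missing from the bacteria-free controls. A few tens of micromolar would add roughly 0.1 absorbance unit against about 2 from the undiluted dye. That could lift the late readings slightly without changing the comparison.

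So we expect the safranine supernatant at 520 nm to change little at first, fall as biomass accumulates, and level off with dye remaining as growth stops. Indigo carmine at 610 nm should stay close to its bacteria-free control throughout, perhaps edging above it if the culture makes pigment.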